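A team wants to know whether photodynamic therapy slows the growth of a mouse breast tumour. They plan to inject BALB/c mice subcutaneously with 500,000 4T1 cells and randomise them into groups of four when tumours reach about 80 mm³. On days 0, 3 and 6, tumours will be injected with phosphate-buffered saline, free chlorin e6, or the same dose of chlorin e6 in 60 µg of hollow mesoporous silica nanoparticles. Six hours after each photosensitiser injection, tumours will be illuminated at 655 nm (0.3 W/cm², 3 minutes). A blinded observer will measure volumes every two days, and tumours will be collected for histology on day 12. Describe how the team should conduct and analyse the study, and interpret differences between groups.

Let's imagine we report photodynamic tumour control and turn out to be wrong. What could the saline group have missed? As written, only photosensitiser-treated tumours are illuminated, so laser heating would be counted as treatment. We deliver 54 J/cm² per session, at a wavelength that unpigmented BALB/c skin and 4T1 tissue absorb fairly weakly. We might expect roughly a few degrees of warming, whereas damage within three minutes needs temperatures in the mid-forties Celsius or above. Heating is therefore unlikely to explain substantial growth delay. Illuminating the saline tumours too costs no extra animals and also matches anaesthesia and handling.

Could the silica itself slow growth? A 60 µg local dose might cause some inflammation, but is unlikely to restrain an aggressive 4T1 tumour appreciably. We would need an unilluminated particle group to formally establish light dependence, but it is not the likely explanation for a large effect.

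So we proceed, randomising at about 80 mm³ and matching injection volume, chlorin e6 dose, the six-hour interval and irradiance at the skin. We calculate volume as length times width squared divided by two, and record weight, ulceration and humane endpoints. We analyse log volume with a mixed model accounting for repeated measurements in each mouse, comparing growth rates for each treatment against saline and between formulations. Day 12 tumour weights and blinded necrosis scoring support those curves. Slower growth than saline is most reasonably read as photodynamic activity. A further reduction with particles means that formulation works better at equal dye and light doses, possibly through better retention, while a small, uncertain difference with four mice per group leaves the formulations unranked.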